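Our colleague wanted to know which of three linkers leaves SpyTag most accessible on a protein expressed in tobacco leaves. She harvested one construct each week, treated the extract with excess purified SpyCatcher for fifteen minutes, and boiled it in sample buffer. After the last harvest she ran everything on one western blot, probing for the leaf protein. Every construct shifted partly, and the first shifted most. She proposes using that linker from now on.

Repeat the comparison with every sample loaded immediately after heating. The winning linker also spent longest in sample buffer with leftover SpyCatcher, and coupling may continue there despite boiling, possibly after partial refolding. Sharing one blot therefore did not make the comparison fair. The existing shifts give only maximum values for fifteen-minute coupling, and they cannot establish a ranking.

She should assay each harvest with a gel standing ready, adding SDS buffer at fifteen minutes and heating at 95 °C for five minutes before running it. Each extract needs an equally loaded lane without SpyCatcher. Within the blot's linear range, the fraction coupled is one minus the treated lane's unshifted signal divided by the untreated lane's. A common unreacted reference on each gel will help her compare weeks.

This effect has little published support, and its size in leaf extract is uncertain. She can check it by rerunning part of a new sample after her longest storage period and seeing whether the shift has grown beyond replicate variation.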